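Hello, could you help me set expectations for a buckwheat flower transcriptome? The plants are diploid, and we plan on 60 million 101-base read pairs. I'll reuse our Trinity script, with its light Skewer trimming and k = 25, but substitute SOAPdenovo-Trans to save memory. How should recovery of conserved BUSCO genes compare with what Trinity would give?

What catches my eye is that a new tool is inheriting settings chosen for its predecessor. Tools have different working ranges, so the newcomer may start far from its best and look worse than it is. Microbiologists meet this when releasing lipid A from bacterial surface molecules. An acid treatment that serves several strains can leave another largely uncleaved, possibly because its core sugars differ.

Your inherited setting is the trimming. Keeping almost every read slightly improves Trinity's completeness, but SOAPdenovo-Trans at k = 25 may recover only half the BUSCO genes that it would after strict trimming. Its graph is probably more vulnerable to remaining errors or adapters. Expect a much poorer assembly, which you might blame on the program or on shallow sequencing.

Change the cleaning when you change the assembler. Run Rcorrector, then Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. Correction doesn't replace trimming, and losing nearly a quarter of the reads is no reason to loosen it. On those reads, SOAPdenovo-Trans can equal or surpass Trinity at k = 21 or with multiple k-mers, so test both against one Trinity run before switching.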